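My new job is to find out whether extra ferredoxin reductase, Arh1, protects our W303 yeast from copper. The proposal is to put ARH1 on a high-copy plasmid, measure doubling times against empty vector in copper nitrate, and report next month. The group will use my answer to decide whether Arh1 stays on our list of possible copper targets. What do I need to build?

I am really being asked two questions, and a flat result in W303 would answer only the one about protection. Arh1's own partner shows why. Extra Yah1 does not detectably protect W303 from copper, yet W303 with weakened Yah1 is copper-sensitive. Protection appears in BY4741, depends on that strain's Hap1 mutation, and is suppressed when HAP1 is restored. I can't assume the reductase behaves likewise, but I won't reject it with a test that misses ferredoxin.

First, then, I need two hosts. I'll transform W303 and BY4741 with pCM190 carrying ARH1, with the empty plasmid, and with a YAH1 version. Yah1 in BY4741 will tell me whether the assay is working.

I'll leave our antioxidant mutants in the freezer. Yah1 rescue disappears from BY4741 without the methionine sulfoxide reductases and turns into sensitization without SOD2, so piling on defects could cost me the signal.

Next come the conditions. I'll use yeast nitrogen base, 2% glucose and the necessary supplements, with no doxycycline so that expression stays on. I want moderate slowing of each vector control, which means roughly 0.6–1.1 mM copper nitrate for BY4741 and a separate titration for W303. Independent transformants will each get a copper-free culture too, so I can allow for any cost of overexpression.

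Then I need the opposite perturbation. ARH1 is essential, so I'll make a partial loss-of-function allele in W303. I'll compare it with its parent at around 0.7–1 mM copper, where the parent is hardly affected, and look for slowing beyond the mutant's untreated growth defect.

If either approach gives a hit, I'll measure whether copper exposure damages Arh1 itself. A reductase could improve growth just by supporting its damaged neighbor.

I'll request BY4741 and start the allele today, and Arh1 stays on the list until both have been tested.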